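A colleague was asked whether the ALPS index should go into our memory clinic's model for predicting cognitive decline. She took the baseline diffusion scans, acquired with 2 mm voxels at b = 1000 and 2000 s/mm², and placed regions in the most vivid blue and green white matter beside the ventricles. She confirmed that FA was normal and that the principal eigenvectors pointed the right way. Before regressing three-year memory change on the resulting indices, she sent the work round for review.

The regions need another pass before the regression. Colour and principal eigenvectors describe only the dominant fibres, and FA barely responds to a modest crossing population. Left–right axons can pass all three checks while raising Dxx.

In a simple model, measured ALPS = true ALPS + f × (r − true ALPS), where f is the crossing fraction in both regions and r is those fibres' axial-to-radial diffusivity ratio. Taking f = 0.1 and r = 4 turns 1.40 into 1.66, or 1.53 if only one region is affected. Degeneration may shrink this excess, so the index could predict decline simply by tracking fibre loss.

She should proceed as follows.

1. Fit tensors using the b = 0 and 1000 volumes, and map λ2/λ3, the middle eigenvalue divided by the smallest.
2. Duplicate the colour FA map and black out ratios above 1.8. This is the essential change. Confirm on a few scans that this empirical cutoff catches known crossings and leaves coherent tracts, then hold it constant.
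3. View both maps without participant information. At the lateral ventricle bodies, select the slice that best separates blue projection from green association fibres.
4. On the darkened copy, place a 2 × 2 voxel region in each band of each hemisphere. Relocate any that includes a black voxel or lesion.
5. Consider using both shells to inspect fibre orientation distributions for secondary left–right peaks, although this addition is untested.
6. Calculate ALPS = (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).
7. Run the regression separately with these values and with independently placed conventional regions, and report both.

The adjusted indices should be lower and usually less scattered. If prediction weakens, fibre architecture may have supplied part of it.

The mask overlooks small fractions and crossings shallower than about 50°. Because λ2/λ3 resembles ALPS, it also lowers the index partly by construction and may remove true signal. Supporting evidence is thin, and neither version is a validated glymphatic measure.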